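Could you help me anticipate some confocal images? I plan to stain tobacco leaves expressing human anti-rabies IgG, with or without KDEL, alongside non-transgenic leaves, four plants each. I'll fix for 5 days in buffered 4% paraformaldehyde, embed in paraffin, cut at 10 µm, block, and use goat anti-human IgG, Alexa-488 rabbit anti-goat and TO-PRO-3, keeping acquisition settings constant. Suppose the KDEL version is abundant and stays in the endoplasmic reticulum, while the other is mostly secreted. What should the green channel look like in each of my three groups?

I'll start with what the processing does to a leaf. Five days in formaldehyde should anchor the IgG, but it also masks epitopes and adds some fluorescence. Alcohols and clearing solvent remove most chlorophyll, which helps both the green channel and far-red TO-PRO-3, although they leave lignin and wall-bound phenolics behind. TO-PRO-3 itself contributes essentially nothing in green.

Could that background, or detection antibodies sticking to plant glycans, pass for human IgG? It would have to rival an abundant antigen amplified by two antibody layers. I'd expect it mainly in xylem, cuticle and guard cells, with a faint haze elsewhere. Plants have no endogenous IgG, and the non-transgenic sections will reveal both kinds of background at the same settings, so I doubt it will mislead. Masking could dim the staining, but a presumably polyclonal primary recognises many epitopes and should retain enough signal.

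I'm more cautious about geometry. The vacuole presses the cytoplasm into a thin layer against the wall, and embedding adds shrinkage, so cortical ER and secreted antibody can both look like cell outlines. That limits what I can read from the cell edge, but the ER is continuous with the nuclear envelope, and TO-PRO-3 shows me where to look for it.

So I expect the KDEL leaves to show the strongest intracellular green, with rings or crescents around nuclei and patchy signal in the peripheral cytoplasm, leaving vacuoles dark. A fine ER network probably won't survive embedding. Without KDEL, I expect weaker, more diffuse green along walls and intercellular junctions, with little around nuclei, since only antibody in transit remains inside and some secreted antibody is degraded or washed out. Non-transgenic leaves should be largely dark apart from background in veins and surface structures. Perinuclear staining should best distinguish the two transgenic groups.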